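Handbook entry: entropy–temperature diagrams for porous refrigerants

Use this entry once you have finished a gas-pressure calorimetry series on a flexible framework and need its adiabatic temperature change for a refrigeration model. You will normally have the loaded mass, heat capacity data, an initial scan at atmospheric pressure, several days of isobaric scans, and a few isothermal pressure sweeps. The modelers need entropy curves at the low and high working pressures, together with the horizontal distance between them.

Do not build the low-pressure curve from the initial scan. A gas that penetrates the pores can lastingly alter the powder in hours, even far below its published collapse pressure. The gap between fresh and exposed curves would then count a one-time change as repeatable cooling. Steps 2 and 3 matter most.

1. **Document the starting powder.** Record calorimetry, particle size and diffraction across the transition on a reserved portion, because some crystals, especially large ones, may never switch.

2. **Remeasure the recovered powder at ambient pressure.** Use a wide window, since the peak may lie tens of kelvin away and be about a tenth of its former size. This scan is the partner for your pressure data.

3. **Quantify its phases on both sides of the transition.** Use diffraction to calculate f = 1 − w(dense) − w(untransformed), with fractions of total mass. Half or more may be inactive, partly as a dense polymorph that evacuation is unlikely to restore.

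4. **Establish when the change levels off.** Expose fresh portions for increasing times and rescan them. Allow roughly a day near 1 kbar as a first guess. Earlier isobars describe a changing sample and should be excluded.

5. **Build the curves per total mass.** Add the post-exposure transition entropy to the integral of Cp/T, because the device carries inactive powder too. Report ΔS(active) = ΔS(total)/f separately, as a lower bound if some inactive material is unquantified.

6. **Fit dT/dp without either ambient point.** Even the recovered powder can fall off the line, probably because gas escapes on venting.

7. **Cross-check before handing over or reusing the sample.** Compare the slope with Δv/ΔS(active), where Δv is the specific volume change, and compare isobaric heats with the sweeps. Shrinking heat at a steady slope suggests growing inactive mass.

These rough sizes rest on ZIF-4 in nitrogen alone, so let step 4 decide for other systems. If the model concerns the empty framework, measure fresh powder in a non-penetrating fluid.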